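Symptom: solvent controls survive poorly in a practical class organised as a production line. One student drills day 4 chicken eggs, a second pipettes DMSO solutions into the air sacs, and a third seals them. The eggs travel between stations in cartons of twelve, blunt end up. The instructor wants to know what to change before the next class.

Remove the queue after injection. Keep molten paraffin at the dosing station, and have the same student seal each egg and lay it sideways within seconds, before taking another. Incubate the eggs horizontally too.

Passing full cartons leaves dosed eggs upright for minutes, which reportedly increases deaths, probably because the embryo floats directly beneath the concentrated DMSO. Tipping the egg moves the embryo clear. This advice rests on experience alone, so try the new arrangement beforehand with solvent-injected and uninjected eggs, candling both over the next few days.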